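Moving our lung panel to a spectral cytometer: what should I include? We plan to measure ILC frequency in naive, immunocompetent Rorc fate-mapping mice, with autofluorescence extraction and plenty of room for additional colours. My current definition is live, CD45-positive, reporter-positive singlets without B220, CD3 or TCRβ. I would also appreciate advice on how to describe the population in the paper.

Best answer: Add CD5 on its own fluorochrome and count only the negative cells, setting the cutoff with a fluorescence-minus-one control and your lung T cells. Reporter-positive T cells can pass your exclusions and form 70–80% of the lung gate, and you cannot assume spectral unmixing removes them. You can safely write, "CD5-positive cells were excluded to remove residual T cells." Writing that they "had downregulated CD3 upon activation" would overreach, since staining or gating could also explain their escape. Report the CD5-negative frequency, together with the fraction you removed.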